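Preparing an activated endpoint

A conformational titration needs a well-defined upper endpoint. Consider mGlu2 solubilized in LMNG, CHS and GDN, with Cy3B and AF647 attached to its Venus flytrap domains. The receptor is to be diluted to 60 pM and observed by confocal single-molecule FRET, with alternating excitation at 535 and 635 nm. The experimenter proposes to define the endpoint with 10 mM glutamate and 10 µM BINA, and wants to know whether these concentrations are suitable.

Both concentrations are suitable. The occasion for lowering BINA is excitation at 488 nm, where adding it raises the fluorescent background in solubilized mGlu2 samples. That observation, drawn from laboratory practice without formal measurement, is why AF488 sensors receive 1 µM.

Here the donor is Cy3B, excited at 535 nm, and no blue light reaches the sample. The customary saturating dose is the working condition for this dye, whichever component of the stock emits under blue light. Record the endpoint with 10 mM glutamate and 10 µM BINA as proposed.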